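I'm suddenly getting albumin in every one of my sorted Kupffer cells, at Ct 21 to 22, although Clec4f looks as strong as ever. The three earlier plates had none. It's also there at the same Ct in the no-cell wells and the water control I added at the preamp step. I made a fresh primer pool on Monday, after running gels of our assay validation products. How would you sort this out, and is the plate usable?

This is almost certainly albumin amplicon from the validation gels, most likely carried into Monday's primer pool. Matching Cts in cells and preamp water point to a shared reagent, and rule out hepatocyte RNA as the main source.

1. Run water through preamp and qPCR with the suspect pool and with a clean pool, using fresh reagents for both. Also run water straight into the albumin qPCR.
2. If only Monday's pool is positive, discard it. If both are, or the direct blank amplifies, test the primer stocks, water and mixes individually. Reorder the albumin primers if in doubt.
3. Clean benches, racks and pipette exteriors with fresh 10% bleach followed by water, and discard aliquots opened on Monday.
4. Make single-use pool aliquots in a pre-PCR area with dedicated pipettes and filter tips, always before handling products. Get clean blanks before using more cells.

The plate is usable for genes whose blanks are clean, so check every assay, especially Clec4f and anything else on those gels. Drop albumin rather than subtracting the background, and use Ttr or Apoa1, if included, to assess hepatocyte carryover. Rerunning the preamplified material won't help, since the contaminant is already in it. If the problem persists, an albumin assay outside the old amplicon will sidestep it on future plates.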